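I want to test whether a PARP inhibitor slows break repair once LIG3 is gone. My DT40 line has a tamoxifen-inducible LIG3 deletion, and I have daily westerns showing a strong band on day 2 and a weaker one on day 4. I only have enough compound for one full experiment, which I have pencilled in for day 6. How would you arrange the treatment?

In these cells, ligation activity collapses by days 2 to 3 while the band persists. Apoptosis starts around day 4, so day 6 would test dying cells. First, incubate daily whole-cell extracts with linearized plasmid and calculate products/(products + linear substrate) from a gel. This mainly reports LIG3, although LIG1 and LIG4 support repair in living cells. Give inhibitor or vehicle to induced and uninduced cultures once joining bottoms out, usually on days 3 to 3.5, whatever the blot shows. Results vary between labs, so confirm that window, scoring apoptosis too, before spending your compound.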